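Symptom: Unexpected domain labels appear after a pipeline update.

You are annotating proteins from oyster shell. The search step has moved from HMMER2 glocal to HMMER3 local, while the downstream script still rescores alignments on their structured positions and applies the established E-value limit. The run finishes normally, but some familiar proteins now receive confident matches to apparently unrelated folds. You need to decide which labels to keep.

Likely cause: The inherited limit is too permissive. Among reported hits, HMMER3 local's wrong-superfamily matches usually appear more significant after this rescoring than HMMER2 glocal's do.

Fix: Feed proteins of known superfamily through the updated pipeline. Gather all matches to models outside their own superfamily, and rank these by ascending rescored E-value. Set the new limit where your tolerated share passes, such as the first one in a hundred, and filter the oyster hits again.

Check: Anticipate lowering the limit a hundredfold to a thousandfold. Evidence for that range is sparse, so verify your choice on independent superfamilies.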